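Things that an assay cannot tell apart end up under one label. Collect vesicles from infected cultures, and virus particles come down with them. The viral RNA then passes for vesicle cargo, although it may never have been inside a vesicle.

Or simulate calcium beside a membrane. An ion touching a lipid and an ion surrounded by water can sit equally deep, so a depth profile lumps them together. Both methods mistake company for membership.

Now take a case from cell mechanics.

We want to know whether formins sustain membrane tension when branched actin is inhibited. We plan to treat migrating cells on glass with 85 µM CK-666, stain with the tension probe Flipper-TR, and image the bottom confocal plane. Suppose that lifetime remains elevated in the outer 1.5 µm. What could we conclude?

Notice that the evidence lies exactly where two compartments meet, and where one can lend its signal to the other. Our accompanying virus, or hydrated ion, is probably unattached membrane bending up through the slice. We could credit formins with tension they never generated.

On glass, free membrane reads about 0.25 ns longer than adhered membrane. A rim 1–2 µm wide appears even with actin arrested, so this result says nothing yet about formins. Here we need a baseline rather than a separation. Profile untreated, inhibited and fully actin-arrested cells on matching micropatterns, then subtract the arrested profile. Look for protrusion's signature, a roughly linear fall beyond the rim over about 10 µm, before testing whether any remainder needs formins.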